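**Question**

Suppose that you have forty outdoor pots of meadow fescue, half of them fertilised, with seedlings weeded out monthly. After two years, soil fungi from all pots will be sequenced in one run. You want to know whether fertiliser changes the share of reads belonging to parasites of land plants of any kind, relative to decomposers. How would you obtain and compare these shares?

**Model answer**

Differences between sequencing runs are no concern, since there is only one.

A guild share pools many contributors, and such totals mislead when credited to just one. In a gel shift assay, for instance, extra free DNA may be credited to release from specific binding when it really reflects less precipitation. Likewise, a shift in soil "plant pathogens" can come mostly from one fungus that probably lives on moss, which survives weeding. Claims about the grass therefore require checking hosts and refitting without that fungus.

That error needs a question narrower than the total. Ours covers all land plants, so a moss parasite may well contribute, and belongs in the answer.

Assign genera to guilds, sum the plant pathogen and decomposer reads in each pot, and divide each by total fungal reads. Compare treatments with pots as replicates, keeping all the parasites whatever their hosts.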